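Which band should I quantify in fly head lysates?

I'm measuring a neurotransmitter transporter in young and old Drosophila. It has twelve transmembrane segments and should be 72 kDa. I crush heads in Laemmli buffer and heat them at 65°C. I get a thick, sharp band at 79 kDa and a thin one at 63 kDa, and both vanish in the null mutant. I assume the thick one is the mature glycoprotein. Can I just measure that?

Best answer: Run one more gel first. Your null shows that both bands depend on the gene, but an aggregate would vanish there too. Crushing tissue into SDS and heating, even to 65°C, can aggregate the bulk of a transporter. The result needn't smear or run at double the size. It can sit just 25% or so above the monomer and look exactly like a glycoprotein. Your thin band might be the actual glycosylated monomer, since these proteins bind SDS strangely and often run small.

Divide a batch of heads and prepare half your way. Homogenize the rest cold with protease inhibitors, remove debris, and collect membranes at 100,000 g for 30 minutes at 4°C. Rotate them overnight at 4°C in buffered saline with inhibitors and 1% dodecyl maltoside. Respin, mix the supernatant with reducing sample buffer, and let it sit on the bench overnight. Don't heat it.

Load them side by side. If the gentle lane trades 79 for 63, then 79 is probably an artifact, and you should quantify from gentle preparations. If nothing changes, a real modification remains plausible.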